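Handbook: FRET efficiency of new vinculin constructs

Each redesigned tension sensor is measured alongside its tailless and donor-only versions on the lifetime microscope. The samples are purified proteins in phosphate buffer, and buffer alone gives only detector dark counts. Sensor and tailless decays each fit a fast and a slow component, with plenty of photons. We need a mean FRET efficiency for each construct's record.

These are purified proteins with a dark blank. In tissue, a fast component is probably autofluorescence and is estimated field-wide and excluded. Here that source is absent, so average as usual.

1. Keep both components, because the fast one reflects strongly quenched donors.
2. Calculate τ = (A1·τ1 + A2·τ2)/(A1 + A2), since efficiency requires amplitude weighting.
3. Record E = 1 − τ/τ(donor-only), because donor-only defines zero FRET.
4. Skip the relaxation tests needed to verify a tissue baseline, because nothing pulls on either construct in solution.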